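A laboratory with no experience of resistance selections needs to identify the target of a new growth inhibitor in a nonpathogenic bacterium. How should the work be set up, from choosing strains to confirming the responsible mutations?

Select spontaneous resistant mutants from independent cultures, sequence them, and rebuild the recurring mutations in the parent. Choose a sensitive, genetically tractable strain with a good reference genome, such as Bacillus subtilis 168 or E. coli K-12. A tolC deletion in E. coli saves compound and reduces efflux hits.

Measure the MIC in broth and on agar. Grow about ten cultures from separate colonies, freeze the parent, and plate 10⁸ to 10⁹ cells from each at 2, 4 and 8 times the agar MIC. Include solvent controls and viable counts, and watch for several days. Lawns call for fewer cells or more compound. If nothing grows, plate more cells or try serial passage in rising concentrations.

Restreak colonies without compound and retest, keeping those with stable shifts of fourfold or more. Cross-resistance to unrelated inhibitors flags efflux or permeability changes. Sequence one or two mutants per culture, plus your parent, at about 50-fold coverage, and call variants with breseq. Different missense changes in one essential gene suggest a target, whereas assorted knockouts suggest uptake, activation or regulation.

Confirm that introducing the mutation confers resistance and repairing it restores sensitivity. Then show that the compound binds or inhibits the purified protein, ideally with a weaker effect on the mutant, because a resistance gene isn't necessarily the target.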